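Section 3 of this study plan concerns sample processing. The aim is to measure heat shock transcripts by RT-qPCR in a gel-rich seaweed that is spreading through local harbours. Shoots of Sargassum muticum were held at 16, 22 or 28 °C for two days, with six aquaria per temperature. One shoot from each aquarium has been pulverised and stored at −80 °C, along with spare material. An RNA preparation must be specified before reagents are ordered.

Use the standard CTAB extraction, with chloroform but no phenol, followed by lithium chloride precipitation, an ethanol wash and DNase treatment. This route becomes a poor choice when applied to agar-forming red algae merely because they contain gel, since rapid guanidine lysis with column purification recovers several times more from them. Our organism is Sargassum, a brown alga rich in phenolics and alginate, which is the kind of material where CTAB has the advantage. Processing will proceed as normal, once three trial extractions of spare material show enough intact RNA.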